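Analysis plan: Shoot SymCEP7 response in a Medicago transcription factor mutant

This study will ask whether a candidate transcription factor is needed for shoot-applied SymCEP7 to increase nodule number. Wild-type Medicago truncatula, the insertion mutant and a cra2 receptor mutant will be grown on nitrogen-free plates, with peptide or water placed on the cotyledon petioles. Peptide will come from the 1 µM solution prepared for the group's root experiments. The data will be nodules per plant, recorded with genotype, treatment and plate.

The primary comparison will be 10 nM peptide against water, so the root solution will be diluted 100-fold before use. Testing for a lost response requires a dose that stimulates the wild type. On petioles, that means 10 pM to 10 nM. There is no detectable response at 100 nM, and 1 µM lowers nodule number despite raising it on roots. Undiluted solution would therefore compare the genotypes for inhibition and leave our question unanswered.

About 24 plants per genotype and treatment will receive 10 µl at inoculation, replenished daily for five days. Nodules will be counted blind 14 days after inoculation.

For each genotype, the response will be the mean count with peptide minus the mean with water, with a confidence interval that accounts for plate. The cra2 line will serve as the nonresponding control, since promotion at low shoot doses requires CRA2.

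We will test the genotype-by-treatment interaction in a count model. If 10 nM increases wild-type nodulation and the candidate mutant responds significantly less, we will conclude that the mutant is impaired in this response.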